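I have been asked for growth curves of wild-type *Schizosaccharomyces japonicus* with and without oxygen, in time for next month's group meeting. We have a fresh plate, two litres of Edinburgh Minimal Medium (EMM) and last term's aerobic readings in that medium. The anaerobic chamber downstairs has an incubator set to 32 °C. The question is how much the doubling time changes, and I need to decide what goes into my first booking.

First I will pilot EMM in that chamber at 32 °C, measuring growth only after an anaerobic EMM preculture has reached the end of exponential phase. Cells straight from air carry lipids that support a few misleading divisions. This yeast needs no added sterols and can approach aerobic rates in EMM at 37 °C, but laboratories get different results for unknown reasons, so warming the incubator guarantees nothing. If only anaerobic EMM fails beside aerobic EMM and anaerobic yeast extract with supplements (YES), I will use YES or buffered, supplemented yeast nitrogen base.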